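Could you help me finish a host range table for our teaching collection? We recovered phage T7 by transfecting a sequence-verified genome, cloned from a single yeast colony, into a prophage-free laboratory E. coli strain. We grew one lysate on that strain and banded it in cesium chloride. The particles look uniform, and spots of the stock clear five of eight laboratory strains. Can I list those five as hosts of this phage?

Your stock began as one verified, cloned genome in a host without prophages, and that settles what it contains. With an environmental isolate, two phages of identical appearance can remain together through plaque picking and banding. Host range then belongs to the stock until de novo assembly shows how many genomes are present. Here neither the starting DNA nor the host could have supplied a second phage, so go ahead with ordinary host range testing.

Prepare tenfold dilutions and plate them in triplicate on all eight strains, with the propagation host as the reference and buffer as the negative control. Look for individual plaques, because a concentrated spot can clear a lawn without the phage reproducing.

Calculate each titer as the plaque count divided by the product of the volume plated in milliliters and the dilution, such as 0.000001. Divide that titer by the reference titer to obtain the efficiency of plating. List strains that give plaques as hosts of T7, and record clearing without plaques separately.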